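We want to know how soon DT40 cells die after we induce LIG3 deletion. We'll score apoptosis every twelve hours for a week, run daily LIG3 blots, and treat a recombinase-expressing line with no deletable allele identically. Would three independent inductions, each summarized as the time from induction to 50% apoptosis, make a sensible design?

Most people would ask about inducer or recombinase toxicity, but your treated control line accounts for that. I looked longer at the blots, because a marker that outlives function makes a loss seem later than it is. The LIG3 band can persist after extract ligation collapses on days 2 to 3. That is unexplained and isn't seen everywhere, so you would check it by plasmid end joining if you were dating the loss of activity.

To bias your answer, though, the band would have to set your clock, select your samples or define your endpoint. Your clock starts at induction, sampling is fixed, and you score death directly. The band may well linger, and your times will be the same.

Three independent inductions are a reasonable design. Interpolate the time to 50% apoptosis for each, and report their mean and spread alongside the control curves.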